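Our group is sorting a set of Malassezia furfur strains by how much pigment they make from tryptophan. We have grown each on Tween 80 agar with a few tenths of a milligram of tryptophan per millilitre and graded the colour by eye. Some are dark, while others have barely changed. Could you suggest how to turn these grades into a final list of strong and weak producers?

Pigment output reflects a strain's carbon and inorganic sulfur supply as well as its nitrogen source. At your doses, Tween 80 agar can therefore make a capable strain appear weak. Build your list from a fresh screen on peptone-free mDixon, using 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, and grade against each strain's zero-dose plate before colour saturates. Move pale strains to a sulfate-containing glucose, salts and lipid medium for about ten days. List a strain as weak only if it grows comparably, remains pale on both and proves low in indoles by LC-MS.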